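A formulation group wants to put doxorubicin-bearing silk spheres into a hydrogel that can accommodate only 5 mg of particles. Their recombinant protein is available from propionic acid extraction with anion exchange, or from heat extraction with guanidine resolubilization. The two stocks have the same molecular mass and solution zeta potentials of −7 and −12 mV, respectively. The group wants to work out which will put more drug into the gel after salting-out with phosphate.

Start with what each reading represents. Solution zeta potential describes dissolved protein, whereas the drug encounters whatever remains accessible after packing. Purification can alter folding without altering mass, and extra beta-sheet in acid-extracted silk may change that packing. The charge ranking therefore need not survive assembly. Acid-route spheres can be about twice as negative and bind upward of half again as much doxorubicin.

It follows that the comparison must use spheres. Mix one volume of each stock with ten of 2 M potassium phosphate at pH 8, wash, and measure zeta potential in 10 mM NaCl.

Next, apply a mass balance. Drug initially present is C₀V, and drug left in the supernatant is CV, so loading on sphere mass m is (C₀ − C)V/m. Use 25 µg/ml, 1 ml and 1 mg overnight. Porosity could also raise uptake, so run net-neutral rhodamine B alongside. A gain for doxorubicin alone points toward charge. This also checks an expectation that has only preliminary support.

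Finally, precipitating the stocks and redissolving them in guanidine thiocyanate evens out sphere size and texture. Equal charge and loading do not follow automatically and must be measured.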